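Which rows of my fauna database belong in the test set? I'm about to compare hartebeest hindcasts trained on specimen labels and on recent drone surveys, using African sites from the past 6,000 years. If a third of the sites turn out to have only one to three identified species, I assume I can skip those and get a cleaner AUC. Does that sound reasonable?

Expect AUC to go down if you skip them. With hartebeest and Holocene African fossils, removing species-poor sites also lowers specificity and the true skill statistic, whereas sensitivity and precision tend to rise. The differences between training datasets persist.

Use every row first. Then, without changing either hindcast, tighten the minimum species count gradually to somewhere between five and ten, recording scores and prevalence as you go. Put the unfiltered results beside that series, and rest your conclusion on whether specimens or drones keep the advantage at each cutoff.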